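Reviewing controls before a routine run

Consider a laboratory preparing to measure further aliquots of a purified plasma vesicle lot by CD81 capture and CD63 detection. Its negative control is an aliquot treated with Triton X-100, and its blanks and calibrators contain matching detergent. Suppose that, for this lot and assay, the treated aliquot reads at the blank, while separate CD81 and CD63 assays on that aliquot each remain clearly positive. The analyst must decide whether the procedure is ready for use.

A hasty review might reject this control merely because it uses detergent, and so throw away a sound procedure. The concern behind that reaction is real. A sandwich assay detects any object on which both markers are accessible, and Tween-20 can raise the signal from purified plasma vesicles. An analyst expecting it to vanish may then mistake genuine signal for nonspecific binding. When a corrected reading persists or rises, the control should be rejected and cooled sonication tried in its place.

Detergents do not all behave alike, however, and a control is judged by two results on the material in question. The two-marker signal must fall close to a matched blank. Each antigen must also remain detectable alone, showing that the fall is not simply a loss of antibody recognition.

The Triton-treated aliquot satisfies both conditions, in the same lot and assay that will be used for the run. Sonication would only have to meet that same standard. The analyst should keep the existing control, continue matching detergent across samples, blanks and calibrators, and approve the procedure.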